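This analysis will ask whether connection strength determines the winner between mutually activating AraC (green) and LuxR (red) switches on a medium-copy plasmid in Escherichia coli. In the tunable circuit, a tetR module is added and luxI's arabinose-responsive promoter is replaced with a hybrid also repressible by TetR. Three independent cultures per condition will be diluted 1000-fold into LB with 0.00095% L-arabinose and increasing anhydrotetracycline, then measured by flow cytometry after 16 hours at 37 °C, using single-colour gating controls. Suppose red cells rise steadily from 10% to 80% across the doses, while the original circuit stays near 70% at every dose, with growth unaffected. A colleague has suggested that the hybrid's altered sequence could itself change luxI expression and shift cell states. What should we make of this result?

Tuning a connection with TetR relies on a few properties of the system. The promoter must stay the same while its repression is relieved, the inducer must do little else to the cells, and the accessible range must cover the point at which behaviour changes. The method is well established in E. coli, but competing switches can amplify small side effects, so it is worth checking each property here.

Your colleague is right that adding operator sequence can alter a promoter's strength or leakiness, and the tetR module adds some burden too. Either could shift the red fraction appreciably relative to the original circuit. However, the same hybrid and module are present at every dose. They can set where the curve starts, how steep it is and where it levels off, but a fixed sequence change cannot itself produce a rise from 10% to 80% within one strain. It would have to act differently as anhydrotetracycline increases, and the evident route for that is release of TetR repression, which is the control you intended. The sequence might contribute to the gap between 80% and the original 70%, but your conclusion doesn't rest on that gap.

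Anhydrotetracycline could also affect translation, growth or fluorescence directly, which matters when two switches compete for resources. To explain the trend, that effect would have to move most of the population. The original circuit stays near 70% at every dose, with room to move either way, and growth is unaffected, so this is very unlikely.

I would take the result as good evidence that strengthening the AraC-to-luxI connection shifts the outcome towards the red switch, so connection strength does govern the winner at this arabinose concentration and time point. Base the claim on the dose response within the tunable circuit, with the original as the control for inducer effects. Dose gives you an ordering of connection strengths, not a linear scale, but the hybrid promoter needs no redesign.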